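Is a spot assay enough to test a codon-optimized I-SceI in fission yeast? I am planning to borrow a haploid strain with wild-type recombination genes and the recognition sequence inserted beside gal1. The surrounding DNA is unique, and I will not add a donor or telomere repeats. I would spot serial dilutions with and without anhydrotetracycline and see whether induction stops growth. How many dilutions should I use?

Change the strain before worrying about dilutions. Cells cut efficiently beside gal1 nearly all live, so a perfectly good enzyme will look like a failure. The roughly 50 kb between that site and the telomere is dispensable. Unique sequence at the break does not prevent recovery: survivors have lost about 20 kb in the other direction and joined a DUF999 repeat to a second copy. That exchange most likely accounts for the high survival.

Put the recognition sequence in the lys1 5′ UTR, where cutting does kill most cells. Spread equal numbers with and without 9 μM anhydrotetracycline, and include controls lacking the enzyme or the site. Count colonies, because about a quarter can still grow and tenfold spots can obscure a drop of that size.

If you can only use the borrowed strain, insert hph+ immediately on the telomere side of the cut. Induce without selection, replica-plate onto 100 μg/ml hygromycin, and compare marker loss with a no-enzyme control. For a simple yes or no, though, use lys1 and look for killing that needs both enzyme and site.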